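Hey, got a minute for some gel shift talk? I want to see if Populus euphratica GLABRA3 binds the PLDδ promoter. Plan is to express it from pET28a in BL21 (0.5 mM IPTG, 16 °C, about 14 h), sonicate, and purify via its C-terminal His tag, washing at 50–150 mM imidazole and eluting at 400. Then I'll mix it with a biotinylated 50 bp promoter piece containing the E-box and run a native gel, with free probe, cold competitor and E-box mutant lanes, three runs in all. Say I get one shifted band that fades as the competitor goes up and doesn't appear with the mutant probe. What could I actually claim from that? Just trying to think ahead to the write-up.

Let's take the lanes in turn. The shift tells us that something in the protein preparation holds the probe. Fading with cold competitor shows that unlabelled DNA competes for it, although a general DNA-binding protein could do that too. The mutant lane carries the real weight, because indiscriminate sticking should barely notice a few changed bases in a 50 bp fragment.

Could the binder be an E. coli protein that came through the nickel column? It would have to survive washes up to 150 mM imidazole, remain abundant enough to shift the probe, and depend on exactly the bases we mutated. That is unlikely, whereas E-box recognition is just what we expect from a bHLH protein. A gel of the eluate and an anti-His supershift would firm up its identity.

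We might also wonder whether GLABRA3 needs its usual MYB and WD40 partners. Their absence could explain a blank gel, but it wouldn't create an E-box-dependent band, so it doesn't undermine this result.

We can therefore write that recombinant P. euphratica GLABRA3 binds directly and sequence-specifically to this PLDδ promoter fragment in vitro, and that binding requires an intact E-box. That doesn't yet establish occupancy in poplar cells, or whether the gene is activated or repressed. For those claims, we would add ChIP-qPCR and a reporter assay comparing the wild-type and E-box mutant promoters.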